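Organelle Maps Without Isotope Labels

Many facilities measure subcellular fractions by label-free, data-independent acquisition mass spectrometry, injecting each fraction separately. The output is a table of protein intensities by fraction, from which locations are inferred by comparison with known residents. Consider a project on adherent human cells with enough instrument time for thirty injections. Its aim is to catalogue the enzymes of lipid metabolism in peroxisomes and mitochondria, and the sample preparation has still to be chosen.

A density gradient seems the natural choice, because these organelles contaminate each other's pellets. Yet whatever the detector, a map requires only that they be distributed differently and reproducibly. Equilibrium gradients sort by density, whereas pelleting rate is proportional to diameter² × (particle density − medium density). Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm, and doubling the diameter quadruples the rate, other things being equal.

This probably explains why finely stepped differential centrifugation can distinguish them better than 8–18% iodixanol. Gradients remain useful: they can give higher overall resolution, and with mouse liver, pelleting followed by denser iodixanol bands peroxisomes well to the dense side of mitochondria.

1. List the pairs that matter. Pelleting suits this project, but tends to be weakest for peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Distinguishing chromatin from other nuclear material requires a separate preparation.
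2. Homogenise gently in isotonic, detergent-free sucrose, and clear unbroken cells at 200 × g.
3. Take nine pellets at increasing force, ending near 120,000 × g. The supernatant is fraction ten, so three replicates fill thirty injections.
4. Since there is no shared isobaric multiplex, run each replicate as one batch under constant conditions. Divide each protein's intensities by their sum.
5. Plot the markers on principal components, including later ones. Include endosomal markers, which can follow peroxisomes.
6. Using full profiles, divide the mean Euclidean distance between two marker sets by the mean distance within each set in turn. Values near one signal poor resolution.
7. Merge unresolved classes, classify, and examine cross-validated marker F1 scores. Confident single locations for a little over a third of proteins is a reasonable expectation.

The ranking of the methods rests on a single human line, and results vary among laboratories. Before booking the instrument, blot trial fractions for mitochondrial, peroxisomal and ER markers.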